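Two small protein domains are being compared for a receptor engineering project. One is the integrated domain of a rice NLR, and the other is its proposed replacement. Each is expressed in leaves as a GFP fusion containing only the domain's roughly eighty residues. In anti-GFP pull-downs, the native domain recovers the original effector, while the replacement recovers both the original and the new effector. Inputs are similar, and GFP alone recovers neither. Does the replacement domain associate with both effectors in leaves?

The interpretation follows from the routes by which an effector can reach the beads.

1. Start with what is captured. The antibody collects the bait and anything attached to it. An effector can therefore arrive through the beads or tag, through the domain of interest, or through any other part of the bait.

2. Consider when the third route matters. A full-length NLR with a swapped domain retains most of the parent receptor, which can hold the original effector without being activated. Such an experiment needs a domain-deleted receptor to show whether the band depends on the domain.

3. Check the present bait. It contains only the small domain and GFP. There is no remaining receptor, so the third route is absent. Deleting the domain would leave GFP alone, which has already been tested.

4. Assess the first route. GFP alone recovers neither effector at similar inputs, so the beads and tag do not account for the bands. The native domain's failure to recover the new effector also argues against that effector sticking indiscriminately.

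5. Assign the bands to the route that remains. Both depend on the replacement domain, and the ordinary reading is correct: this domain associates with both effectors in the leaf assay.

6. Finish as for any co-immunoprecipitation. Confirm that the baits are intact and comparably recovered, repeat with independent infiltrations, and present inputs beside eluates. No additional deletion construct is needed.

Report the result as association, since a plant protein could bridge either interaction. Calorimetry or analytical gel filtration with purified proteins would test whether the binding is direct. Whether a complete receptor carrying this domain responds to either effector is a later question, to be answered by a cell death assay once that receptor is built.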